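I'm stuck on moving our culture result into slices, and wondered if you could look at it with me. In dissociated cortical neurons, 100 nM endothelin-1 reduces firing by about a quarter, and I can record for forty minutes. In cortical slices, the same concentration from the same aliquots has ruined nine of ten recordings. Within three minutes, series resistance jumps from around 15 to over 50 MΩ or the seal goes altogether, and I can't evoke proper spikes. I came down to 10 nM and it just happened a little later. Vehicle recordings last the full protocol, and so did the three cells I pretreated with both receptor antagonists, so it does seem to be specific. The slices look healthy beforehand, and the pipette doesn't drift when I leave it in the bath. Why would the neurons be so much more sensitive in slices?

They probably aren't. Even at 1 nM, endothelin-1 can constrict the vessels in slices, probably dragging the cell away from your pipette. Antagonists would block that too.

1. Drop to 200 pM, or 50 to 100 pM if needed. The limit in cortex is uncertain, so first image a soma and nearby vessels every few seconds during application. Use the highest dose that leaves them still and series resistance within 15% for 30 minutes. Cells should still spike.
2. If the tissue still moves, pretreat for 15 minutes with 1 µM BQ-123, since constriction is mainly ETA-mediated, or titrate the ETB agonist IRL-1620 with the same vessel check. First check in culture that your effect is ETB-mediated.
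3. If it needs ETA, patch away from vessels, or preincubate and compare against vehicle slices. Stay below the constricting dose either way, since injury could mimic inhibition.

If recordings fail but nothing moves, puff it onto the soma to separate a direct action from effects on surrounding tissue. Use a fresh slice each time, because endothelin barely washes out.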